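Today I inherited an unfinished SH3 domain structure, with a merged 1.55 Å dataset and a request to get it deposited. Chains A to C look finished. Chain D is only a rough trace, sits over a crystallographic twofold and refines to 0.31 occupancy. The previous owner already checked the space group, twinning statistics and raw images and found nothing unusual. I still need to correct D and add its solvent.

Bragg data describe the average of many cells, so any ordered arrangement with the same average explains them equally well. My site averages D, its mate and a vacancy. Contouring lower would just show me more of that mixture, but I can spread the three states over three cells.

Packing looks possible along a, though I must confirm that the operators still work. I will run REINDEX with (3h, k, l), copy A to C by one and two old translations, and place D once, with everything at occupancy 1.

The step I cannot skip is completing the free-R column for unmeasured reflections while preserving the old flags. REFMAC5 will then fill those terms, leaving D standing alone at about 1.5σ.

Each round I will edit D and one ordered set, regenerate the others, refine with NCS restraints and check rotamers. Beautiful density will prove little, since two-thirds of its terms echo my model.

For deposition I will restore the true cell, remove duplicates, set D and its solvent to 0.33, and refine once. Support for this trick is limited, so R-free and the difference map there are my test.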